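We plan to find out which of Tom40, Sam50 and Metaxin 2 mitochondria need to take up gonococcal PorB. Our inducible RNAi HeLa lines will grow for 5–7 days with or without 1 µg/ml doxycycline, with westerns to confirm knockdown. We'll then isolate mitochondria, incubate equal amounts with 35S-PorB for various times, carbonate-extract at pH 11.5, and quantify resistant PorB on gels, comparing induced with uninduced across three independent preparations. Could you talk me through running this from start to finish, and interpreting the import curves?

I picture a mitochondrion spending a week in doxycycline. Its ribosomes may slow somewhat at 1 µg/ml, but its TOM and SAM components are made in the cytosol, and crossing the outer membrane needs no membrane potential. A large import defect from the drug is unlikely, and a treated control line would reveal one.

Meanwhile, its target protein dwindles. Losing Sam50 can also deplete metaxins and impair Tom40 assembly, which could matter by day seven. I would harvest at the earliest strong knockdown and blot all three proteins in every line.

As PorB, I leave the ribosome, bind lysate chaperones, and either enter a mitochondrion or risk aggregating. Aggregates could pellet after carbonate, but should contribute similarly to both arms, compressing a difference rather than creating one. A mitochondria-free blank measures that background.

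I would isolate paired mitochondria fresh in cold isotonic buffer, pre-spin the translation mix, and incubate roughly 50 µg of mitochondria per point in energised import buffer at 30–37°C for 5, 15 and 45 minutes. Then I would chill, wash, extract in 100 mM carbonate for 30 minutes on ice, and pellet at about 100,000 g. After phosphorimaging, I would subtract the blank, normalise to input and an unaffected membrane marker, and compare early slopes. Slower accumulation indicates dependence, which I most expect for Tom40. A Sam50 or Metaxin 2 defect implicates SAM if Tom40 remains intact. Overlapping curves argue against a requirement, provided VDAC assembly falls in the same mitochondria.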